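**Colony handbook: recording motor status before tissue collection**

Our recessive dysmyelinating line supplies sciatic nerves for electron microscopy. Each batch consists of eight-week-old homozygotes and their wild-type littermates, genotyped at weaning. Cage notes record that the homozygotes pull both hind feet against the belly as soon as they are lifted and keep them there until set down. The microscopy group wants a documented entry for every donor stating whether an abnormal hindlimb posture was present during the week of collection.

Use the ordinary brief clasping test for these donors. A short observation can mislead when impairment is mild, since such mice may stay spread for the opening minutes and close only later. That circumstance calls for six minutes of filming with angle measurements. These homozygotes close immediately, so a brief test captures the sign, and prolonging it would add stress without changing the entry.

1. Confirm that the procedure is covered by the animal protocol, and have a colleague code the cage cards. Hiding genotype keeps expectations from influencing the score.
2. Set up a camera facing the point where the mouse's abdomen will be. Both hind feet must be visible, because a side view can make separated legs appear to overlap.
3. Suspend the mouse by the tail over a padded surface for 30 seconds, stopping sooner for distress. A common duration makes batches comparable.
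4. Record clasping as present or absent, using a definition agreed beforehand. Disregard moments of twisting or climbing, which can bring a healthy animal's feet together.
5. Return the mouse to its cage and check that it resumes its usual activity. A clear recording needs no repeat.
6. Decode the identities and review the wild types. They should have held their legs apart. If several did not, examine the handling and background strain before interpreting the batch.
7. Enter the result with the animal's age and the test duration. Write negatives as "no clasping within 30 seconds", because that is what was observed.
8. Send the record with the tissue. Clasping has causes other than peripheral neuropathy, so it should be read alongside the nerve findings.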